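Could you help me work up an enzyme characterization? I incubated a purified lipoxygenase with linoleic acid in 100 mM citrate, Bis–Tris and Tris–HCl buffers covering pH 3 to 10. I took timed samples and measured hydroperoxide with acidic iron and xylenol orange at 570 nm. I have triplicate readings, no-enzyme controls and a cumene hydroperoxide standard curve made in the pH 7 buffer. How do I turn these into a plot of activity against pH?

You first need a standard curve in every buffer at every pH. The color yield of this assay, called FOX, depends on the sample buffer despite the reagent's large acid excess. In Tris–HCl, the same hydroperoxide concentration can give about twice the signal at pH 10 as at pH 8. Your pH 7 curve could therefore create a false optimum, and triplicates would all share the error.

1. Prepare a blank and a cumene hydroperoxide series for each condition, using the reaction buffer batches at 100 mM. Keep avoiding phosphate, which binds iron.
2. Make fresh reagent containing 2.0 mM ferrous sulfate, 0.29 mM xylenol orange and 440 mM perchloric acid in 9:1 methanol/water. Expect linearity to roughly 100 µM.
3. Mix 30 µL of standard, sample or no-enzyme control with 150 µL of reagent. Read at 570 nm after 15 minutes at room temperature. If your earlier assay conditions differed, repeat the reactions alongside these standards.
4. Fit the linear region of each curve separately.
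5. Calculate concentration as (sample absorbance − control absorbance) / matching slope.
6. Fit concentration against time to obtain initial rates, and only then plot them against pH.
7. Confirm that a known hydroperoxide concentration reads correctly in every buffer, preferably using linoleic hydroperoxide. Evidence for the buffer effect is limited and rests on cumene hydroperoxide, so trust your own measurements.

For absolute rates, calibrate with the actual product, or measure both standards together and multiply cumene equivalents by (cumene slope / product slope). Otherwise, expect to underestimate linoleic hydroperoxide by about a fifth.

In ultraviolet-transparent buffers, you can also cross-check at 234 nm using ε = 25,000 M⁻¹ cm⁻¹, although agreement between the two assays is established only at pH 6.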